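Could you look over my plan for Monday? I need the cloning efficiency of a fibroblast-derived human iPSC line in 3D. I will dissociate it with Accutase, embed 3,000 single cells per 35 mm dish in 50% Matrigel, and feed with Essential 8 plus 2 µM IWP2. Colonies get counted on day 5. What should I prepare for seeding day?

Most people would just add Y-27632, as for flat cultures, but sparsely embedded cells still die with that alone, so your count would undersell the line. Essential 8 has no albumin. Put 1% (w/v) serum albumin together with 10 µM Y-27632 in both the cell suspension and the overlay, keeping IWP2. Expect survival similar to that with 10% CloneR, which can replace the pair. Remove albumin after 24 hours. Results vary between laboratories, so check the benefit in triplicate against dishes given only Y-27632.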